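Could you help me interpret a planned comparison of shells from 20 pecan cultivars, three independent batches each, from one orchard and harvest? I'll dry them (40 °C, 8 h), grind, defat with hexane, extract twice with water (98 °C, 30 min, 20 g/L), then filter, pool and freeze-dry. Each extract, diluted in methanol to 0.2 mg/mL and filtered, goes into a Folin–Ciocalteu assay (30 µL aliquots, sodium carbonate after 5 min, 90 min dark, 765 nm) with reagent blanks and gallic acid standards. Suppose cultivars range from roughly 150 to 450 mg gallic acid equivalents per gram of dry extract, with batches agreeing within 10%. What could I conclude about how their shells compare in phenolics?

Hot water recovers a different mix from aqueous acetone or ethanol, leaving some tannins and wall-bound phenolics behind. Since every cultivar is treated alike, that mainly limits your claim to water-extractable material. Your methanol step narrows it further, because anything that fails to redissolve is filtered out.

The larger issue is the denominator. You are measuring phenolics per gram of extract, whereas the amount recovered from shell is that figure multiplied by extraction yield. Cultivars can differ in how much soluble material they give up, including carbohydrates and minerals that dilute the phenolics. For illustration, 450 mg/g at 5% yield and 150 mg/g at 15% yield both give 22.5 mg per gram of shell. Erasing your whole range takes that threefold difference, but a plausible 1.5-fold difference would reorder many cultivars. Agreement between batches cannot reveal this.

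You could conclude that the extracts differ about threefold in Folin-reactive content, well beyond batch variation, but you could not yet rank the shells. Weigh the dry starting shell and the total freeze-dried extract for each batch, multiply each result by that yield, and compare cultivars as water-extractable gallic acid equivalents per gram of dry shell.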